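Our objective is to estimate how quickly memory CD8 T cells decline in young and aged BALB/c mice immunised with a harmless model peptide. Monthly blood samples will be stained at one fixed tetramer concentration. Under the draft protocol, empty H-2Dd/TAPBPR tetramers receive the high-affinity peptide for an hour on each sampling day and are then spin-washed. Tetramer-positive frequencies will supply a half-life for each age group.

The usual first move would be to fit decay curves directly. However, slow loading leaves TAPBPR on H-2Dd after an hour, regardless of washing, so weakly staining cells could be missed. Half-maximal staining may require over twice as much reagent. That figure is uncertain across peptides, so we will titrate ours.

We will instead load overnight at 4 °C at a 10:1 molar ratio of peptide to MHC monomer. Frequencies will enter the model only if the washed batch lacks the 45–50 kDa TAPBPR band on SDS-PAGE, judged against a no-peptide lane.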